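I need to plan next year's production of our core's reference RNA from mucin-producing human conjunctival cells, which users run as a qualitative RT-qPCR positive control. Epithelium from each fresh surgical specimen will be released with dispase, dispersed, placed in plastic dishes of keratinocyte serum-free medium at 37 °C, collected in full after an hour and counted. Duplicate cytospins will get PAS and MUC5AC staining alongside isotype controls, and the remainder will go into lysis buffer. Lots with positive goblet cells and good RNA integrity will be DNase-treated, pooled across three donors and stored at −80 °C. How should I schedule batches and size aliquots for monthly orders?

My supply will be set by surgical tissue, so I need to know whether any step wastes the goblet cells it contains. Days in keratinocyte serum-free medium would risk losing them as other epithelial cells took over, but an hour is too short for overgrowth or, most likely, much loss of MUC5AC message. Cells will attach to plastic at different rates, which could skew a harvest of only the attached or floating fraction. I am collecting everything, so that concern falls away.

Dispase and handling could make goblet cells discharge mucin. That would weaken the staining more than the transcript, so I would be likelier to reject a usable lot than pass an empty one. Stress responses and donor differences may shift expression, but users only need a dependable positive, and each donor must show goblet cells before pooling. The integrity check and DNase already address degradation and genomic DNA.

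Yield is what I know least well. If a specimen leaves roughly 1 µg after cytospins and cleanup, a pool gives 3 µg, or sixty 50 ng aliquots. For an abundant transcript like MUC5AC, 50 ng should comfortably support one reverse transcription and several PCR wells. At an assumed ten tubes a month, that pool lasts six months, while half the yield or twice the demand makes it three. RNA should keep for the year at −80 °C, so monthly production would gain me nothing.

I will keep the protocol as written, process specimens as they arrive, and plan two three-donor pools, one ready before January and one by April to leave slack for irregular surgery. Each will go into single-use aliquots of 5 µL at 10 ng/µL. Once actual yields and orders replace my estimates, I will start collecting for another pool whenever stock falls to three months' supply.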